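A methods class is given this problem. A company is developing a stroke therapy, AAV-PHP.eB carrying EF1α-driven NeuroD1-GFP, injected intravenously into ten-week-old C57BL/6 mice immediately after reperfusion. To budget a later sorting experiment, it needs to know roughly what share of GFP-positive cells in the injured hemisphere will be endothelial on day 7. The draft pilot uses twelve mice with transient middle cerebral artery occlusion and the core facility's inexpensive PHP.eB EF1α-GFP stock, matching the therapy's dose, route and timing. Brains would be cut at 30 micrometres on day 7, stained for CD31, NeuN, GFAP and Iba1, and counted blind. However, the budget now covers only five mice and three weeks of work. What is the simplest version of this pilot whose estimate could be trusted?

Is dropping to five mice the main threat? Assuming a between-mouse standard deviation of ten percentage points, the standard error rises from 10/√12 ≈ 2.9 to 10/√5 ≈ 4.5 points. Whatever the true scatter, that is a factor of only √(12/5) ≈ 1.5, which I would accept for a rough budget.

Can I keep the inexpensive stock? Matching capsid, promoter, dose, route and timing should match initial delivery. However, the sort will collect cells that are alive and detectably green on day 7. NeuroD1 is a fate-changing transcription factor, and several days of expression could alter survival, proliferation or endothelial markers. The combined construct may also produce less GFP, hiding weakly expressing cell types.

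Could that outweigh sampling error? Suppose the reporter labels 30 endothelial cells and 70 others. If the therapy leaves only a third as many endothelial cells detectable, their share falls from 30% to 10/(10 + 70) = 12.5%, more than doubling the cells that must be sorted. The effect might instead be negligible, but no number of GFP-only mice would tell me.

What can I cut safely? NeuN, GFAP and Iba1 only subdivide the nonendothelial cells, so they can go. A comparison group is also unnecessary for estimating one proportion. Seven days in life leaves 21 − 7 = 14 for surgery scheduling and histology, provided the therapeutic vector is available.

Which pilot would I run? I would give all five mice the actual NeuroD1-GFP vector immediately after reperfusion, stain day 7 sections for CD31 and nuclei, and count blind across systematically sampled fields of the injured hemisphere. I would use confocal stacks so that green astrocytic endfeet are not scored as endothelium. I tentatively expect an endothelial minority, and am fairly confident that the mean and interval across mice would support a rough budget.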